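In the walled alga *Prototheca wickerhamii*, the uncoupler CCCP, which should dissipate mitochondrial membrane potential, can markedly shift JC-1 fluorescence in the direction normally read as increased potential. Anyone who takes a higher red/green ratio in these cells as hyperpolarization therefore risks reporting a mechanism backwards. Even "consistent with hyperpolarization" says too much without a working control.

The evidence is limited to strain CCUG 50031, stained for 30 minutes with the MitoProbe JC-1 kit and read by flow cytometry. The cause is unknown. JC-1 may not track mitochondrial potential reliably in this organism, or the protocol may load walled cells poorly, leaving CCCP to alter dye retention or aggregation. Another strain or staining protocol might well behave differently.

The principle holds for any cell and probe: if a depolarizing control moves the signal the wrong way, the assay cannot establish the direction of a change in potential. Do not invert the scale, because the dye may not be reporting potential at all. Assays of reactive oxygen species or membrane integrity, and electron microscopy, can reveal injury, but they neither validate JC-1 nor supply the direction.

With *Prototheca* or a similar untested alga or walled microbe, assume neither a normal nor a reversed response. Include vehicle and CCCP controls in every run, which costs only a few tubes.

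If your conclusion hangs on direction, check the response first. Stain cells after vehicle or several CCCP doses, for example 5, 20 and 50 µM. Include dye-free samples and inspect red and green separately. If the ratio does not fall, try the same reagents on cells known to respond normally. Failure there too points to the reagents or cytometer.

If only your organism misbehaves, the first things to try are adjusting dye loading or using another potential-sensitive probe. Neither is an established remedy in *Prototheca*, and either must pass its own uncoupler control.

The usual reading is right when CCCP clearly lowers the ratio in the same cells and run, and treated cells are intact and free of drug fluorescence. In that case, interpret JC-1 conventionally. If CCCP raises the ratio or leaves it flat, or was omitted in *Prototheca* or a similar untested microbe, report the fluorescence change alongside the control result or its absence, and claim at most a possible mitochondrial perturbation of unknown direction.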